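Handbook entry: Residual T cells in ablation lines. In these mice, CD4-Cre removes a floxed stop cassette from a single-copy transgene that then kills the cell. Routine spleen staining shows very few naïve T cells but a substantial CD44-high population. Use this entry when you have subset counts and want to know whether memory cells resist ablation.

1. Genotype the sorted survivors before calling them resistant. Collect naïve, CD62L−CD44+, and CD62L+CD44+ cells from both the CD4 and CD8 gates, and run PCR distinguishing intact from excised cassettes. Cre misses a few cells, which can refill a depleted compartment and acquire CD44 as they divide.

2. Include young and old animals, even when CD44-high percentages look ordinary. Replacement can occur early, and one age or subset cannot vouch for another.

3. Quantify mixed samples by cassette qPCR, because band brightness is unreliable. Calculate r = 2^(−ΔΔCt) against an unaffected locus and Cre-negative carriers. With one cassette per cell, r is the unrecombined cell fraction.

4. Multiply each subset count by 1 − r to estimate recombined survivors. Raw totals include the replacements and make killing look weaker than it is.

5. Match the conclusion to the DNA. An intact cassette means the transgene was never switched on, so report loss of targeted cells with outgrowth of escapees. This says nothing about targeted cells becoming memory cells. Consider resistance only for survivors with confirmed excision.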